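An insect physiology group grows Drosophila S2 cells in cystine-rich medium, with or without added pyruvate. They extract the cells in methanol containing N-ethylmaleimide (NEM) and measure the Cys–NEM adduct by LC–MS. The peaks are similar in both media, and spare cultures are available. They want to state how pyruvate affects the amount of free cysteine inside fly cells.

Start from what produces the peak. Cells contain free cysteine, F, in equilibrium with a pyruvate-bound pool, B, called 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). NEM consumes F, so B dissociates and is captured too, even at 0.5 mM NEM. The signal approaches F + B, which stays constant when pyruvate moves cysteine between pools.

A useful signal must instead form irreversibly before extraction. Living cells convert free cysteine and triose phosphates, T, into stable conjugates, 1DC and 3GC, at a rate of roughly k × F × T. With equal exposure time, T and removal, their abundance follows F.

Therefore, extract fresh cultures in plain 80% methanol, normalise to cell volume, and spike equally with labelled conjugates. Run HILIC–MS at [M+H]⁺ 194.0482, matching retention and fragmentation to those standards. For each conjugate, calculate:

Fold change = (area/standard area) with pyruvate ÷ (area/standard area) without it.

Test the assumptions by measuring triose phosphates and exported conjugates. The result is relative, and support comes from cancer cells, so confirm that both conjugates rise with cystine supply in S2 cells.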